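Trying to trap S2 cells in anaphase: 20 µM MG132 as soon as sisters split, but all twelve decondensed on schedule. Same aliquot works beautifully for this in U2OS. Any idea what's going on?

Most likely the drug is acting too late. Your U2OS result clears the aliquot, but S2 cells need MG132 roughly 30 to 60 minutes before sisters split, possibly because uptake is slow. Added at onset, it takes effect after cyclin B is gone.

You can't predict onset that far ahead, so dose first and select afterwards:

1. Mark many metaphases, without favouring those about to separate, and take a baseline image.
2. Add MG132 to 20 µM, using an equal volume of double-strength medium at culture temperature so that it mixes immediately. Note the time and leave it in.
3. Image every five minutes for at least two hours, alongside a DMSO control.
4. Keep cells entering anaphase about 30 to 60 minutes after addition. Expect earlier ones to exit normally and those still in metaphase to stay there.

That window is approximate and the yield uncertain, so plot outcome against time from dosing to onset in your first session. Trapped chromatids stay separated and condensed, and GFP-tagged cyclin B should persist. They can drift back into a metaphase-like arrangement, so judge from whole movies.

The other possibility is that 20 µM inhibits poorly in your culture. If cells keep dividing well beyond an hour, try 50 µM, then bortezomib at around 1 µM, rechecking the timing for each.

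If you catch too few, switch to inducible, non-degradable cyclin B, which lets sisters separate but keeps them condensed. Induce for only a few hours and pick modest expressers, as high levels disturb anaphase movements.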